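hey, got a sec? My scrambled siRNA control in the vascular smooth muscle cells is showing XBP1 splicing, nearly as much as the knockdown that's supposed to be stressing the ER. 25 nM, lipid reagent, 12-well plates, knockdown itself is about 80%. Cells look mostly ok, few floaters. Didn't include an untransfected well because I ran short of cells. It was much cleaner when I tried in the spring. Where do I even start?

Start with transfection stress, especially if being short of cells meant seeding sparsely, which gives each cell more lipid. Run untransfected, lipid-only and scrambled wells at 60 to 70% confluence, plus scrambled at 10 nM with half the lipid. Skip antibiotics and change the medium after four to six hours.

If lipid alone causes splicing, reduce it or try a fresh lot. If only scrambled does, lower the dose or switch control sequence. If untransfected cells splice too, thaw an earlier passage, test for mycoplasma and check for serum changes since spring. Rerunning any spring cDNA alongside will check the assay itself.

Your 80% knockdown leaves some room for gentler conditions, but recheck it at 48 to 72 hours, and don't attribute the splicing to your target until the control is clean.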